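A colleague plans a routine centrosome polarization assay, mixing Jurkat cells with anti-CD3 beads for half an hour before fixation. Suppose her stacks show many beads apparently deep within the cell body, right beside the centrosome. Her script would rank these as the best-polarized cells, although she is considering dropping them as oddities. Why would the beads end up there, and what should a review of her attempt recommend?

Jurkat cells can engulf anti-CD3 beads, so her shortest distances may reflect uptake. That they do so efficiently rests on a passing observation, and deep wrapping at a real synapse could look similar, so these images don't settle the cause. She can check with a membrane stain and a fluorescent secondary applied after fixation but before permeabilization, which labels free beads and leaves enclosed ones dark. Dropping many cells could make her sample unrepresentative, and larger beads are no assured cure. She should repeat the assay on flat stimulatory glass, scoring centrosomes that are centered and at the surface in side views.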